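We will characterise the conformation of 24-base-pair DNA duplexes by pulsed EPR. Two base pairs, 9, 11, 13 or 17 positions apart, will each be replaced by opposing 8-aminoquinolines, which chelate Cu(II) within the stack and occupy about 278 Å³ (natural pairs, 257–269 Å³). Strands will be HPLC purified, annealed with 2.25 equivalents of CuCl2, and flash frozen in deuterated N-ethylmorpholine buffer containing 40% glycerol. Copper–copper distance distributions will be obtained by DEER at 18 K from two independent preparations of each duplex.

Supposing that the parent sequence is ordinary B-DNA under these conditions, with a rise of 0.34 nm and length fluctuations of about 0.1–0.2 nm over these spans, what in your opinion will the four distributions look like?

The main question is whether your copper pairs report the helix faithfully. Their volume is only about 3–8% above that of natural pairs, and chelation from both strands holds the metal within the stack, near the axis, without a flexible tether. Local distortion might shift a distance by roughly 0.1 nm, but merging neighbouring peaks would take changes approaching their 0.7 nm separation. That is unlikely here. Even a modest offset from the axis adds little over these spans.

Rigid, aligned copper centres can also produce orientation selection. Measuring near the spectral maximum should favour the perpendicular dipolar frequency, which dominates an ordinary analysis anyway, so this is more likely to affect widths and minor shoulders than the main positions.

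I would expect four narrow, well separated distributions, each with one dominant peak, near 3.1, 3.7, 4.4 and 5.8 nm. Their widths should be of the order of the DNA's own 0.1–0.2 nm fluctuations, perhaps growing slightly with separation. Peak position against step number should be nearly linear, with a slope of about 0.34 nm and little helical modulation. The longest distance will have the least certain width, since its dipolar period is nearly 4 μs and it needs a correspondingly long trace.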